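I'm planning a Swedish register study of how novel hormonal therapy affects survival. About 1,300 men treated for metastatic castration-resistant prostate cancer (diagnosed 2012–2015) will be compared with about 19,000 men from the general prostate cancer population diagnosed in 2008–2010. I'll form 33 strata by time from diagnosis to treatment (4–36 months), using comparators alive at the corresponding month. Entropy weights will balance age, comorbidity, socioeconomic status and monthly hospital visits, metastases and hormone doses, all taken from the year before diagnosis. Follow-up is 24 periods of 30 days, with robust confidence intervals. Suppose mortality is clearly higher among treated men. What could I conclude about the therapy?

The comparison works only if the weighted comparators have the prognosis that the treated men would have had without the therapy. Every treated man has metastatic cancer that progressed despite castration within three years of diagnosis. Most comparators will have localised or controlled disease and a far better outlook.

Your weights cannot close that gap, because they describe the year before diagnosis, when few men in either group had recorded metastases or hormone treatment. Requiring comparators to be alive at the corresponding month aligns survival time but does not match progression. Omitting tumour grade adds to the imbalance, but including it would not rescue the comparison, since many high-grade cancers remain controlled during this period. Robust intervals do nothing about this bias, which could easily outweigh a real survival benefit.

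You need comparators who had also reached metastatic castration resistance, balanced on disease measures just before the treatment month. As designed, higher mortality is expected even if the therapy prolongs life, so you could conclude neither that it harms nor that it fails to help.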